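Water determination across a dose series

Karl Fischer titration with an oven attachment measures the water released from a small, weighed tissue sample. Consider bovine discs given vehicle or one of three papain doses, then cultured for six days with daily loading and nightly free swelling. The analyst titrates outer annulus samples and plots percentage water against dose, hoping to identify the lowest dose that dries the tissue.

Such data arise from two influences acting together, the enzyme and the days spent in medium. Even the zero-dose discs have been cultured, and their outer annulus may have swollen beyond its fresh state. Papain groups can therefore plot below vehicle while retaining roughly native hydration. An accurate titrator cannot resolve this ambiguity, and neither can extra doses.

Anchor the plot with uncultured tissue. Distribute each animal's discs randomly across the doses, vehicle and a day 0 set sampled at dissection. Hold rinsing and sampling site constant, and end all cultures at the same loading phase. Calculate 100 × water mass/wet sample mass and draw the day 0 mean as a horizontal line.

Estimate every group's difference from day 0, and each dose's difference from vehicle, with intervals that allow for animal and multiplicity. A dose dehydrates only if it takes tissue below the fresh level. Call it equivalent to fresh only if its interval fits within limits fixed beforehand.

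Because support is limited and laboratories report differing outcomes, titrate fresh and vehicle discs first to see whether your controls swell.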